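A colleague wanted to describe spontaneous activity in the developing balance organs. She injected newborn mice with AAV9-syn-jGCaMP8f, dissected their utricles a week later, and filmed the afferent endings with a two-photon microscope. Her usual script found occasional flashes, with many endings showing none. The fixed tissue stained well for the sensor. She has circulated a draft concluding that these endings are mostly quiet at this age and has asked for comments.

The draft cannot yet distinguish quiet endings from undetected activity. A small structure containing little sensor emits so few photons that modest transients sink into noise. Staining does not settle this, because antibodies can reveal amounts of protein too low for live imaging. Restricting the denominator to labelled endings does not recover their missing events either.

In young cochlear terminals, this viral approach can give around a tenth of the rate obtained with transgenic GCaMP6. The evidence is limited, low expression remains a proposed cause, and the factor should not be used to correct utricle data.

She should first plot each ending's rate against its resting brightness and noise. Fewer events in dim endings would point to a detection problem, although a flat plot is little comfort if all are dim. Most importantly, she should repeat the measurement in Snap25-GCaMP6s mice, after confirming bright labelling in the utricle, with matching ages, recording durations and peak criteria. Until then, the draft should present its rates as lower bounds and drop the claim of quiescence.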